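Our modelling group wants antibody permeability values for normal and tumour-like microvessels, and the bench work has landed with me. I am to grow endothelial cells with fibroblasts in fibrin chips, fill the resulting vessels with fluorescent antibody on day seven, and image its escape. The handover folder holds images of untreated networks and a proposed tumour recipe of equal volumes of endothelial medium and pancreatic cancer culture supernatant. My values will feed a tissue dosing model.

What catches my eye is the pairing of equal volumes with vessels that must still fill on day seven. At that strength, networks tend to keep sprouting and swelling, and perfusion becomes unreliable. I would be giving the modellers values from whichever unrepresentative segments happened to fill, however tumour-like their markers looked.

I will begin at one-third instead. All chips get complete medium for the first day and then lose supplemental VEGF and FGF, the timing under which this dose has worked. From 48 hours, each 3 mL of tumour feed will contain 1 mL cleared supernatant and 2 mL fresh medium with the remaining supplements at 1.5 times strength. Each day I will reset a 10 mm reservoir head and reverse the flow.

Support for one-third is only qualitative, and from a colorectal line, so I will first try one-quarter too, plus matched cell-free medium. Since unconditioned networks can perfuse with continued growth factors, I will pilot that schedule with and without supernatant. Antibody measurements can start once a condition gives bulbous, winding vessels that consistently carry 70 kDa dextran across.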